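A process can fail at a late step while its earlier signals stay normal. In nerve terminals, two labelled fusion proteins go on reporting their association after a third is cut, probably because they can still pair. The terminal shows up as a hotspot, yet its transmitter release is blocked.

Or take an enzyme altered where its subunits join into filaments. Activity can be normal, since two-subunit units catalyse perfectly well, while electron microscopy finds mostly free pairs of subunits, possibly because weakened contacts break during preparation. Neither signal requires the thing we hoped it proved.

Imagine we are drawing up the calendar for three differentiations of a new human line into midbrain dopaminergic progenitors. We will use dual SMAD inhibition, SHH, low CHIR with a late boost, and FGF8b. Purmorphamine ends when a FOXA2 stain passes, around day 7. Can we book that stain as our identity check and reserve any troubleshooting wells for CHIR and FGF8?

This calendar closes a question on an early readout, which cannot register what goes wrong afterwards. FOXA2, like the hotspot or the enzyme activity, can be present without the full result. We might pass EN1-poor batches, then spend weeks adjusting WNT and FGF8 because Hedgehog seemed settled.

Put early withdrawal on your list of suspects. Keeping purmorphamine can lift the EN1-positive fraction without moving FOXA2, LMX1A or OTX2, though we don't know why. Split each differentiation between withdrawal and continuous 2 µM purmorphamine. Book both stains for day 16, and choose by EN1/LMX1A co-expression with FOXA2 and OTX2 preserved. Schedule any tuning of the CHIR boost separately, afterwards.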